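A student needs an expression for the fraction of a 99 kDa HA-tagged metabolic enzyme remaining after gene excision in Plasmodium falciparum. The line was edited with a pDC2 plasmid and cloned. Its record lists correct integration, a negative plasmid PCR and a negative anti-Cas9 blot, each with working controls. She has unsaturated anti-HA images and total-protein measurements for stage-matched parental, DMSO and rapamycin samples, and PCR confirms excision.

Start from what contributes to the signal. After normalisation for loading, intensity at the enzyme's position is I = T + C + B, where T is tagged enzyme, C is unresolved HA-bearing Cas9 material and B is background. The parent supplies B alone. Subtracting it and dividing the treated lane by the untreated lane gives

R = (T_rapamycin + C) / (T_DMSO + C),

assuming that treatment leaves C unchanged.

C matters when parasites still express 3xHA-Cas9, as they can after brief selection with pDC2 plasmids. That protein migrates near 168 kDa, and a presumed fragment can migrate near 95 kDa. If C equals T_DMSO, total enzyme loss gives R = 0.5. Such a line needs a control expressing tagged Cas9 without the tagged enzyme, because the parent cannot reveal C.

This clone, however, has tested negative for both the plasmid and Cas9 protein. Therefore C = 0, and the ordinary calculation holds:

Fraction remaining = (I_rapamycin − I_parent) / (I_DMSO − I_parent).

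The student can apply this to her existing lanes and subtract the result from one to obtain depletion.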